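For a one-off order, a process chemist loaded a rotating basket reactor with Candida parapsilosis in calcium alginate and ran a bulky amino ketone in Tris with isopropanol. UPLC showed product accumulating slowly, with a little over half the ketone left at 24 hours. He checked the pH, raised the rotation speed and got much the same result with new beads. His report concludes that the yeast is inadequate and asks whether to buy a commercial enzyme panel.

The conclusion is premature, because every bead he used was gelled with calcium. The ion is part of the catalyst, in a basket just as in a flask. On sluggish ketones, freshly made zinc alginate beads of this yeast can finish tens of percentage points higher, and adjusting the rotation would never reveal that.

He may expect zinc to poison the cells or be tied up by his amine. Yet the benefit can appear with amine-bearing substrates and after a full 12-hour cure. One possible reason is that the yeast has a zinc-dependent reductase that also regenerates NADH from isopropanol, with little need for living cells. Altered permeability is another, and neither has been demonstrated.

Before ordering enzymes, he should do the following.

1. Warm 40 mL water to 50 °C, dissolve 0.8 g sodium alginate in it and cool the solution.
2. Blend in 4 g lyophilized yeast in 20 mL water, stirring for one hour.
3. Divide the mixture and drip it into separate chilled baths of 2% w/v zinc chloride and 2% w/v calcium chloride, keeping the beads at 1.5–2 mm.
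4. Leave them there for 12 hours, then rinse three times with 50 mM Tris at pH 7.5.
5. Set up small shaken reactions at 30 °C with 0.3 g beads per mL of 25 mM Tris at pH 7.0, 10 mM ketone and 4% v/v isopropanol. Add a free-cell control with the same biomass and substrate concentration.
6. Follow conversion at 2, 4, 8 and 24 hours, check enantiomeric excess, and fill the basket with fresh beads of the better type.

The small reactions are needed because experience is confined to one strain and a handful of ketones. Zinc's known drawback is a steeper loss of activity over repeated cycles. Calcium would be the starting point for a long recycling campaign, but for this order he should try zinc first.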